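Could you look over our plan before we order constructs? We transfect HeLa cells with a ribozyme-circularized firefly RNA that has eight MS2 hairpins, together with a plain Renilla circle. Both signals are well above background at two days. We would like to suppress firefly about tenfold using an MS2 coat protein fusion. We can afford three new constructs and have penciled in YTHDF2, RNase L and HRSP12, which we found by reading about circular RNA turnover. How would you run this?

Your firefly signal reflects both how much circle survives and how well it is translated, and a protein held on the hairpins may lower either one, possibly through partners it attracts. It does not have to be a circle-degrading enzyme. A list drawn from circle turnover therefore misses two excellent candidates, the deadenylase CNOT7 and the decapping cofactor DCP1A.

I would spend two of your three constructs on those. Either can reach your tenfold goal on a synthetic circle, with no cap or tail present. Keep YTHDF2 as a comparator if you like, but expect less than twofold. That expectation comes from plasmid-derived circles, so your plate will give the fairer comparison. Please do not substitute DCP2 on the grounds that it is the real decapping enzyme. It appears not to repress when tethered, while catalytically dead CNOT7 does. If you need alternatives, plasmid reporters support TOB2, CNOT2, CNOT4 and ZC3HAV1.

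Make each coat protein (MCP) fusion as capped, tailed mRNA, along with a neutral Flag-MCP. Stay with synthetic circles, since plasmids add splicing and a linear precursor for the effector to act on. Treat the circles with RNase R, then check on a gel for surviving linear RNA.

Put 20,000 cells in each well of a 96-well plate. On the following day, add 75 ng of effector mRNA and 12.5 ng of each circle. After 48 hours, take firefly over Renilla and divide by the same quantity from the Flag-MCP wells. You are looking for about 0.1 or lower. Make sure that Renilla counts have not moved and that removing the hairpins removes the effect. Then reduce the dose and sample earlier to find the minimum amount and the onset.

Before writing that the circle is destroyed, measure it with junction-spanning RT-qPCR. No change would suggest a block to translation, although endosome-trapped RNA can obscure real loss. Add CNOT7 D40A later to probe catalysis, but never as a negative control.

Support for all this comes from just one reporter system, so your IRES and hairpin placement need this test, and some output may remain.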